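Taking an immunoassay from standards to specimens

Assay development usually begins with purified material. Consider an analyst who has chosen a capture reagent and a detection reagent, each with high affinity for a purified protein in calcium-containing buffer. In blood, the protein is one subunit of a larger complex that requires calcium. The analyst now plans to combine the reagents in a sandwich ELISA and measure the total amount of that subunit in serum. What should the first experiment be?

The first experiment should compare serum with and without EDTA. Loading untreated serum alone is inadequate, because an empty well cannot distinguish an absent target from one that the pair fails to see. Strong binding by each reagent separately does not settle the matter, even when it holds in calcium and with part of the complex present.

Human complement C1r illustrates the danger. Two nanobodies each bind purified C1r/C1s tightly in calcium, yet their sandwich detects C1r in serum only when EDTA is added, apparently because C1r is masked within the complete C1 complex. For that pair, serum at 1:100 in PBS-based diluent with 5 mM EDTA works, and EDTA plasma at 1:100 gives a similar signal. Whether a new pair needs such treatment is decided on a single plate.

First, prepare two portions of the usual diluent and add EDTA to one at 5 mM. Second, dilute serum and target-depleted serum identically in each portion. Third, prepare purified target in each at a concentration below saturation, where a loss of binding would be visible. Fourth, load all six preparations in duplicate, alongside diluent blanks, and develop them together.

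Three conditions must hold for EDTA to be worth using. The serum signal must rise. The depleted serum must remain near blank, showing that the gain belongs to the target. The purified protein must still be detected, showing that the reagents tolerate chelation. Before concentrations are reported, the chosen conditions must also give acceptable recovery of added target and agreement between dilutions.

An assay for the intact complex or its activity must be run without EDTA, since the complex needs calcium. This analyst wants the total amount of one subunit and is free to use it. The analyst should therefore adopt EDTA if all three conditions hold, and otherwise omit it and seek another cause for any poor signal.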